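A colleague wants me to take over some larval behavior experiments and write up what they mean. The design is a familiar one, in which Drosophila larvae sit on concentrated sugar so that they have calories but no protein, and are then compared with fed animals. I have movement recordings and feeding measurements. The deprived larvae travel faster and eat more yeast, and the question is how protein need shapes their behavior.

The usual reading takes the yeast result as proof of protein hunger and then credits that hunger with the speed, which overlooks the water that strong sugar draws out. After 90 minutes on 20% sucrose, larvae drink about twofold more. A 15-minute stay on water is enough to bring locomotion back near baseline, though protein is still missing.

So I need a separate rescue for each behavior I mean to explain. I will prepare fed larvae, larvae kept on sugar, and larvae given that short stay on water, then measure crawling, drinking and yeast consumption. What water reverses points to thirst, and what persists may be nutritional. I must also ask how my colleague washed the animals, since leaving them in water could have shrunk the effect.

I will check the concentration and timing too. The rescue is known for baseline movement under those particular conditions, so weaker sugar or longer deprivation needs retesting.

If new experiments are impossible, I will present yeast intake as evidence of protein appetite. For speed, I will write that osmotic thirst may be responsible, perhaps alongside hunger, and that these data cannot separate the two.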